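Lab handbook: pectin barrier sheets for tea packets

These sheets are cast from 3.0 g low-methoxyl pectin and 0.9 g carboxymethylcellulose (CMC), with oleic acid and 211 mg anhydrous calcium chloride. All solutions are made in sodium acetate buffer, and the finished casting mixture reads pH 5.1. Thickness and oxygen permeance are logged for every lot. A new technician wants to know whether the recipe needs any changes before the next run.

Keep the recipe. In unbuffered pectin, calcium chloride drops the pH to about the pKa, 3.5, leaving fewer carboxylates for crosslinking. Equimolar calcium propionate or acetate can then improve the oxygen barrier. This mixture stays at 5.1, with over 95% of pectin's carboxyl groups ionized, so that problem is absent.

1. Dissolve pectin in 50 mL buffer at 80 °C and add the oleic acid. Dissolve CMC separately in 25 mL at 70 °C so both hydrate fully, then combine at 75 °C.
2. Add the usual chloride slowly in 25 mL buffer, stirring vigorously to prevent lumps. Do not exceed the dose, because sheets may crack.
3. Stir for 30 minutes at 75 °C, cool and read the pH to confirm that the buffer held.
4. Cast and dry at 40 °C for 18 hours to keep lots consistent.
5. Record permeance times thickness so that unequal sheets compare fairly.

Reports on salt effects are inconsistent. Anyone adopting an unbuffered recipe should check both salts side by side at equal calcium.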